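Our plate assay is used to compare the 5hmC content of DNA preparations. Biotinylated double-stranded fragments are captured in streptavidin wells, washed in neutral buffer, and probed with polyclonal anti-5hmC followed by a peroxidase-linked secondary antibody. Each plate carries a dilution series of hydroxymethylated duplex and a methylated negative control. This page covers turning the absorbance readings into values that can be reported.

Most people would check the negative well and read straight off the curve. However, an antibody that ignores mC/mC can still bind hmC/mC and hmC/hmC far better than hmC/C.

1. Load equal amounts of matched hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C duplexes, because this preference is established for only one polyclonal.
2. Titrate the antibody and compare the first two. Their hmC content is identical, so a gap implicates the opposite strand.
3. If they differ, assay samples and standards fully denatured, because extra antibody may not recover the missing signal.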